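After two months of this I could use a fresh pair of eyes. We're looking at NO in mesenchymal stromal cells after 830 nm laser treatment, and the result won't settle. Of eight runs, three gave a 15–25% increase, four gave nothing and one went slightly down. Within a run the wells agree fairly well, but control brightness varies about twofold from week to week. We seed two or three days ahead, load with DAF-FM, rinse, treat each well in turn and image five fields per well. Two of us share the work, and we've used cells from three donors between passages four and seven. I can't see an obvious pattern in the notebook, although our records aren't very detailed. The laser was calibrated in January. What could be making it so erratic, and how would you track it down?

I'd suspect variable cell state and dye loading first, since your controls swing twofold. Timing comes next: DAF-FM signal accumulates, so treating wells in turn can create or hide a 20% difference. Also check that you both use the same exposure buffer, since its fuel can shift baseline and light response, though that's uncertain for your cells and wavelength.

Tabulate the eight runs by donor, passage, operator, buffer and days since seeding, and plot brightness against image timestamps. Then fix one donor, passage, operator, buffer and seeding density, and assay at 48 hours. Use fresh dye aliquots (5 µM for 30 minutes, then 20 minutes' recovery), randomize wells, and match loading-to-imaging times for treated wells and shams. Lock the camera settings, include an NO donor, and check laser output and well temperature.

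Do four runs, counting each as one replicate. If controls settle, test the other donors. If the effect still straddles zero, compare with and without 8 mM pyruvate, each with shams, before concluding there's none at this dose.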